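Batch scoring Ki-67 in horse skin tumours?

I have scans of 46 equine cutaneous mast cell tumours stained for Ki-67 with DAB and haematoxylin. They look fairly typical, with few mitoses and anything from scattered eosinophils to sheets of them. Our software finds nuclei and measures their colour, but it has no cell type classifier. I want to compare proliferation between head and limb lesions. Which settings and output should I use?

Best answer: Use strongly positive nuclei per mm² of tumour, after checking what your eosinophils look like.

Because eosinophils don't divide, you might expect them just to dilute the index. However, granulocytes often pick up weak, nonspecific DAB, and a single brown threshold counts them. Percent positive rises whenever non-tumour cells pass that threshold more often than tumour cells, which happens easily in slowly proliferating lesions. Dividing all positives by area keeps the same false counts.

1. Outline each whole tumour, leaving out ulcers, adnexa, large vessels and lymphoid aggregates.
2. Record inflammatory cells relative to tumour cells as negligible (under 1%), mild (1–10%) or marked (over 10%).
3. Measure mean DAB at each nuclear centre to limit edge and background signal.
4. On a scale from 0 (darkest) to 255, start with strong below 70, moderate 70–120, weak 120–170 and negative above 170.
5. Tune those limits on your inflamed slides. This deserves the most care: recognisable granulocytes must fall outside the strong class while clearly labelled tumour nuclei stay in. Compare staining protocols and scanners before locking the settings.
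6. Divide the strong count by tumour area in mm². Save percent positive and every class count too, since some paler nuclei belong to cycling tumour cells.
7. Inspect overlays in eosinophil-rich patches and compare with hand counts. Flag markedly inflamed cases as unreliable, and repeat your head versus limb comparison without them.

This approach comes from canine tumours, where it appears to reduce the bias but isn't proven to be tumour-specific. Double labelling for KIT and Ki-67 would test it in your horses. If their granulocytes are unstained, expect dilution after all, and less benefit from counting only strong nuclei. Either way, don't apply manual hotspot cutoffs to these whole-section values.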